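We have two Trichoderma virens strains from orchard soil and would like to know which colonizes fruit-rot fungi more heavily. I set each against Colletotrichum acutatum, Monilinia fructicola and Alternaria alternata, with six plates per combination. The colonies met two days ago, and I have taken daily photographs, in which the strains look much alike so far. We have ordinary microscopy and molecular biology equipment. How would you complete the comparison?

I would base it on Trichoderma DNA copies per pathogen colony, measured by absolute qPCR. A photograph gives a thin film and a dense mat the same score, and it misses hyphae entering underneath along the agar. That error varies with the host and has been studied too little to supply a correction factor.

Choose one harvest day, photograph the plates and record sporulation. Sacrifice one plate per combination for vertical sections through the contact zone, so you can see where invasion occurs in each host.

On the remaining five, treat the pathogen's outline as your boundary and take all the mycelium inside it, through its full depth. Include both the Trichoderma on top and the material lying against the agar. Spend your effort here, because a core or shallow scrape can miss uneven or hidden growth. Keep the harvests separate, weigh them, freeze and homogenize them, and extract DNA from a weighed portion of each.

Select Trichoderma-specific primers whose target occurs equally often in both strains, ideally once per genome. Verify that none of the three pathogens gives a signal alone, and test diluted extracts for inhibition. Run tenfold dilutions of a quantified standard and fit Cq = a + b × log10(copies). Efficiency, given by 10^(−1/b) − 1, should fall around 90–110%.

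For each sample, find N = 10^((Cq − a)/b). The colony total is N × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). Totals are preferable to DNA proportions, which also shift when the pathogen dwindles. Add pathogen-specific assays if suppression interests you.

Finally, compare the strains' log10 totals within each pathogen, with plates as replicates. Raise 10 to the mean difference to get the fold change. Bear in mind that the totals include spores and dead cells, and that they do not establish protection of fruit.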